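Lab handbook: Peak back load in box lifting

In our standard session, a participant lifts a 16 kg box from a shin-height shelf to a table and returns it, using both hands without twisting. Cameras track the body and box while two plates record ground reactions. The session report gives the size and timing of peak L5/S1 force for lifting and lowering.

These recordings capture weight passing gradually from surface to hands and back. Forces calculated from box mass skip that sharing, so spinal peaks in the outer quarters of handling tend to run high, by up to roughly 25%, and sit too near pickup or placement.

1. Record six-axis handle loads alongside ground reactions, because motion cannot reveal how weight is shared.
2. Convert forces, moments and application points to laboratory coordinates using the box markers. Apply them throughout, omitting box mass to avoid double counting.
3. For sessions without handle data, locate pickup and placement from box height and quarter each phase. List early and late peaks separately as provisional, since movement can precede full support.
4. Inspect the vertical pelvis residual, the artificial force balancing the model. Require its peak and root-mean-square to be below 5% of the corresponding net external force values. Prioritise the peak, because averaging conceals spikes that make spinal loads untrustworthy.
5. Never substitute the more reliable mid-phase load for the maximum, which may lie elsewhere.
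6. Compare measured and modelled results locally, because other laboratories' findings are mixed.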